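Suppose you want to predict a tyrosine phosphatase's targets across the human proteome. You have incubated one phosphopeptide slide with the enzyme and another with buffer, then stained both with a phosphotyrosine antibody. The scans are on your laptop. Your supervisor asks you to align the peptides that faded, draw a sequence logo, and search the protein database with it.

A logo drawn today could mistake what the enzyme sticks to for what it hydrolyzes. Bound protein can block the antibody, and even a dead enzyme can fade more spots than a live one. So run an equal concentration of catalytic mutant, and investigate shared hits, which may be trapped substrates. Stain for retained enzyme. Strip treated and buffer slides with urea before phosphotyrosine staining, because signal that returns was masked. Above all, show by HPLC that soluble hits yield dephosphorylated product. Until you do, your logo and its predictions are provisional.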